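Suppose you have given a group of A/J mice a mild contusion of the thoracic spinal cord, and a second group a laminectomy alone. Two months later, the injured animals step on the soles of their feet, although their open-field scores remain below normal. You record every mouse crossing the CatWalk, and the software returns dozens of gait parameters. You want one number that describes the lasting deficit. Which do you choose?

Most of you would pick the regularity index, expecting shams near 100%. But uninjured A/J mice can score around 50%, with abnormal print positions and short strides. Against textbook norms they all look injured, while against their own shams a mild contusion may disappear.

So choose by strain. In A/J mice, ask which paws carry the weight, since that can change even when step order is already irregular. Make girdle support primary: 100 × time on only both forepaws or only both hindpaws, divided by total time analyzed. Make four-paw support, calculated the same way, secondary.

Average at least three uninterrupted crossings per mouse, and compare with concurrent A/J shams using two-sided tests. Check that any difference survives adjustment for speed, because slow walkers keep more paws down. If gait shows nothing while Basso Mouse Scale scores stay low, suspect your readout.

The evidence for this ranking is narrow, covering young adult males at eight weeks. Pilot it at your own endpoint, and demote any measure on which shams already resemble injured mice.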